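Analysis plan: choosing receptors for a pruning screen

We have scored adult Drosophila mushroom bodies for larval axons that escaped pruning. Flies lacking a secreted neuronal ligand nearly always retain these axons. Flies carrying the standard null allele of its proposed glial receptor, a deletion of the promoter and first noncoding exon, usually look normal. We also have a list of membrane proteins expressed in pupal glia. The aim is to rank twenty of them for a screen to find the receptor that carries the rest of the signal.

The usual design would knock down each candidate in the receptor mutant and rank by enhancement, but this assumes that the mutant makes no receptor. Its coding sequence is intact, and a little protein could support most pruning. Enhancers could then belong to either the same pathway or a parallel one.

Ranking will therefore wait until we have scored a verified protein null.

We will blot early pupal brains from the deletion stock and wild type, checking which isoforms the antibody recognizes. We will also obtain or make a deletion of the coding region, confirm protein loss, and use that lane to identify nonspecific bands.

The coding deletion, standard allele, ligand null and wild type will be scored together for penetrance and severity. A second axon marker will check the scoring, and rescue will test for background effects.

If the coding deletion matches the ligand null, we will cancel the screen, because the gap that motivated it will be gone. If it stays milder, we will rank candidates and screen them in that background.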